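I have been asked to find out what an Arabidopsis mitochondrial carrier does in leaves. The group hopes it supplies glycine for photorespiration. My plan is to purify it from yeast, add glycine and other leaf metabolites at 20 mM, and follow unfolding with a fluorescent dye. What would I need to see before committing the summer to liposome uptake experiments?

A small, repeatable rise with glycine would not be enough. Glycine and alanine at 10 to 50 mM stabilize several carriers of this family that transport unrelated things, and my plant protein might respond too. I need several relatives with known, unrelated substrates alongside it, in matching buffer, detergent and lipid. I'll run glycine and any other hits at 10 and 50 mM in triplicate, subtract each protein's own compound-free melting temperature, and compare at each concentration. Liposome work goes ahead only for compounds that shift my carrier alone, or clearly more than its relatives.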